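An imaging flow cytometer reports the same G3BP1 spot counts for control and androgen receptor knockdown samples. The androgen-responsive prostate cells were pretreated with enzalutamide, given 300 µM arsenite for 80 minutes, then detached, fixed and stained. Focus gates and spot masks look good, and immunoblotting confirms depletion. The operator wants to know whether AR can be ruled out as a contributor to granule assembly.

A spot count records how far assembly had progressed when the cell was fixed. AR helps set the pace when enzalutamide has sensitized cells to weak stress. Above about 100 µM arsenite its contribution disappears, and even at low doses knockdown cells eventually draw level. These samples were both overstressed and fixed late, so acquiring more events will not help.

1. Prepare fresh cultures with each siRNA, and incubate them for 24 hours with vehicle or 10 µM enzalutamide.
2. Reset the dose, which is the most important correction. Run control-siRNA cultures for 60 minutes at 0, 10, 20, 50 and 100 µM arsenite. Select the lowest concentration giving a clear spot-positive population with enzalutamide and only background with vehicle. Expect roughly 20 µM. The midpoint of the vehicle curve is too high for sensitized cells.
3. Check that neither enzalutamide alone nor detachment creates spots. If the selected arsenite dose does so alone, reduce it.
4. Fix separate cultures 30, 60 and 75 minutes after arsenite addition, counting detachment time. Move the schedule if controls respond unusually quickly or slowly.
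5. Using one mask and gate throughout, compare the spot-positive fractions of the two siRNA groups under combined treatment. A shortfall at 30 and 60 minutes that fades around 75 indicates slower assembly. It does not show that AR is indispensable.
6. Keep one high-arsenite tube per group solely as proof that the cells can make granules.
7. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to exclude loss of granule components.
8. Add an AR degrader arm and verify that AR mRNA remains. Since siRNA removes both molecules, normal assembly after protein degradation suggests that the transcript is responsible.

The suggested doses and times rest on a single prostate line and siRNA. Establish them on your instrument and confirm any delay with an independent siRNA.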